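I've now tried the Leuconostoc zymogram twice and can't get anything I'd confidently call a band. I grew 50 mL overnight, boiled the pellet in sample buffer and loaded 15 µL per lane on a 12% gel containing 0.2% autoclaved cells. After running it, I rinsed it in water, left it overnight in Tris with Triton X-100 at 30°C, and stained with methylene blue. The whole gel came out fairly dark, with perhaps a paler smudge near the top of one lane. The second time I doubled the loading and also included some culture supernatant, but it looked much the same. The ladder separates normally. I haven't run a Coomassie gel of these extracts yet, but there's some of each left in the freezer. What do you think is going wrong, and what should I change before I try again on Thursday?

My best bet is poor renaturation, because a quick rinse leaves enough SDS to inhibit the enzymes. Wash twice for 30 minutes in plenty of water, then shake in buffer with 1% Triton X-100, changing it after 30 minutes. Autolysins from lactic acid bacteria often prefer mildly acidic conditions, so compare duplicate gel halves in your Tris and in 50 mM phosphate at pH 6, allowing 48 hours at 30°C. Cloudy gels show clearing against black, so you can check before staining.

Next is weak extraction, since boiling intact Gram-positive cells can release little protein. Run that Coomassie before Thursday. If the lanes are faint, bead-beat a late exponential pellet in about 0.5 mL of sample buffer, heat for three minutes and spin. Supernatant usually needs concentrating 20-fold or more.

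Overstaining could also hide weak bands, so destain in water until the gel is medium blue. I wouldn't count the smudge yet.

Above all, add a lane with a few micrograms of lysozyme, without reducing agent, and run a parallel gel containing 0.2% Micrococcus luteus cells. If lysozyme fails on Micrococcus, suspect washing or staining. If only lysozyme clears, suspect the extract or buffer. If your extract clears only Micrococcus, your substrate is resistant, so boil it in 4% SDS and wash thoroughly, or simply use Micrococcus.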